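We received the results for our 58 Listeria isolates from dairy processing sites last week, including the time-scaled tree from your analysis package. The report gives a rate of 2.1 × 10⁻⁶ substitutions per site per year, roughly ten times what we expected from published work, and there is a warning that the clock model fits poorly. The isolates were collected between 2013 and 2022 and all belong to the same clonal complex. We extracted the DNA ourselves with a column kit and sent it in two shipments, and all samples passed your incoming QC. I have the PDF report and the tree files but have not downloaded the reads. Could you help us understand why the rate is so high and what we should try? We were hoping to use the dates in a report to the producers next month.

The likeliest explanation is too little temporal signal. Listeria typically gains less than one substitution per genome per year, so nine years of change can be swamped by older differences within a clonal complex. Please don't use the dates yet. We suggest these checks, in order, and the first needs only your existing files.

1. Open the undated tree in TempEst with your collection dates. A flat or widely scattered plot suggests weak signal. If there are deeply separated clusters, analyse them individually.
2. Ask us whether recombination and prophages were masked, since one imported segment can add many SNPs. If not, the alignment should go through Gubbins before redating.
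3. Check outliers against your date records, and colour the tips by shipment. Long branches in one shipment suggest mixed cultures or calling errors, which can pass incoming QC.
4. Ask us to confirm that invariant sites were counted, because omitting them inflates the rate.
5. Ask us how the tree was rooted. Root-to-tip regression can misplace the root and cause a poor clock fit, though that alone may not explain your rate. If it was used, request a refit in BactDating, treedater or LSD, estimating the root and dates together.

After any corrections, request a test with 20 date randomisations. If the real rate's interval overlaps the shuffled ones, use a published rate as a prior and present the dates as approximate.

For next month, SNP distances and clusters by site and year can show the producers likely persistence and shared strains without any dating.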